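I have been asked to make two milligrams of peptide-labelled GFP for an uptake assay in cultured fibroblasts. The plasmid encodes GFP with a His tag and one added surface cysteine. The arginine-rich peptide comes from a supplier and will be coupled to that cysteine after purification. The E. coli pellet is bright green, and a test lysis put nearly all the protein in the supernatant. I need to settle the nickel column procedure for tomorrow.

Does this lysate need pretreatment? Soluble His-tagged proteins fused to cationic peptides can escape a nickel column, possibly because the tag is masked. For those, I would incubate the unclarified lysate overnight with 0.2% sarkosyl and include it during elution. However, my peptide is attached after purification. The column will see only ordinary tagged GFP, so the peptide cannot interfere with capture. I will lyse, clarify, load promptly, wash and elute with imidazole as usual, then check the fractions on a gel before coupling.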